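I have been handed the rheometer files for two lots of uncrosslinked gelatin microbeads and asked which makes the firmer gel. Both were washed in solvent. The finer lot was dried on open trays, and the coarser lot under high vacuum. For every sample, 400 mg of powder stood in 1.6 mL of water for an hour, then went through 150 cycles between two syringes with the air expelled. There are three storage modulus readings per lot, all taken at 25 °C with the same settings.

Could the different drying distort this comparison? It would if the powder had been sheared as soon as it met water, because high vacuum slows hydration and beads must be hydrated to stick together. But every sample here stood in water for an hour first. After that soak, drying in air or vacuum makes little difference to stiffness, so I have no reason to remake anything. Cycle count and air also match. I will calculate each lot's mean modulus and spread, compare them as usual, and report the answer for this preparation.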